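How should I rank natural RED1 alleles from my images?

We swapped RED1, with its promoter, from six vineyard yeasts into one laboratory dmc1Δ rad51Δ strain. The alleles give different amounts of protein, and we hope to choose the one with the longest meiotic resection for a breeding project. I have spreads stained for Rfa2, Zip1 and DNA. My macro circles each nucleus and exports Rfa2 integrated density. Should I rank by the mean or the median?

Best answer: Neither is safe yet, because your circles may contain RPA that does not report resection. Meiotic spreads can carry large Rfa2 clumps where DAPI is weak, distinct from Zip1 polycomplexes. They are frequent even in rad50S cells, whose breaks go unresected. In your background they get more common as Red1 drops, so weakly expressed alleles are likely to be flattered. A median will not help when many nuclei are affected.

Choose the winner by hotspot Southern blot. Look for downward smearing of the break fragment and for bands above the parental fragment, which arise when long tracts destroy restriction sites. Calculate upper-band signal divided by lane signal, minus the same fraction at time zero. Measure break levels too, since the alleles may change them.

To use your images as support, do the following.

1. Put each allele into rad50S and stain those strains alongside. Premeiotic cells cannot reveal aggregates that depend on meiosis.
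2. Use Zip1-positive nuclei collected before spindles separate. Low-Red1 cells can escape arrest.
3. Keep your circle, but add a DAPI mask with no hole filling or dilation.
4. Use the rad50S slides to choose a minimum area and a maximum DAPI level for clumps. Apply these to coded files. Avoid rejecting objects just for being bright, as hyper-resected tracks are bright too.
5. Report the proportion of nuclei with clumps, from at least 100 per allele, and leave those nuclei in the dataset.
6. For the remaining chromosomal foci and tracks, export summed intensity − (retained area × background per pixel).
7. Divide clump intensity by whole-circle intensity, subtracting background from both. This share has not been established, so you need your own figure.

The masking is a sensible precaution rather than a validated assay. Set the images aside if corrected rad50S values stay well above baseline or modest cutoff changes reshuffle your ranking. If you find no clumps at all, skip the masking.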